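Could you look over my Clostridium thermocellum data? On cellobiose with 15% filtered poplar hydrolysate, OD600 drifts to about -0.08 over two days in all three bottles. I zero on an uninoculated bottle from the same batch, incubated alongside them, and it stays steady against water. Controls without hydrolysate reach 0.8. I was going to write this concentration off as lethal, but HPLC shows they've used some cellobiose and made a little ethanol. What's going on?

Most likely the cells are alive and are lightening the medium, as C. thermocellum can do with poplar hydrolysate, so your blank is now darker than the liquid they sit in. Your reading is turbidity gained minus color lost, so that can hide modest growth. Cellobiose use and ethanol suggest 15% is inhibitory rather than lethal, provided the uninoculated bottle shows neither and the ethanol exceeds inoculum carryover.

There are three likely sources of the fading:

- The cells may be degrading, reducing or adsorbing colored lignin-derived compounds, which is my best bet, though the chemistry is uncertain.
- Fermentation acids may have lowered the pH, which makes phenolics paler. If so, adjusting a sample of the blank to the culture's pH will reproduce the drop.
- If you use resazurin, the cultures may have reduced dye that remains oxidized in the blank. Look for a pink or purple tint there, and see whether a little extra reductant removes the difference. If it does, reduce all bottles fully before inoculating.

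To check, read a well-mixed sample against water, spin it at about 13,000 g for five minutes, and read the supernatant. Treat the blank the same way, working quickly because air can bring the color back. A culture supernatant paler than the blank's confirms fading, and the whole sample minus its own supernatant gives you a corrected OD.

For the next run, use that correction for every bottle at every time point, or wash the pellets and read them in saline. Check a few corrected values against cell counts under phase contrast, and rely on counts if the signal is too small or the pellets are brown. Pellet protein is another option, but wash well because phenolics interfere with the assays.

Nongrowing cells can still ferment, so look for rising biomass before calling it growth. Until then, record these bottles as "no net OD600 increase, growth unresolved." I would run 0, 5, 10 and 15% hydrolysate for ten days or more, since the lag can exceed a week, with HPLC from time zero. Meanwhile, transfer 5 to 10% from your current bottles into hydrolysate-free medium, where outgrowth will confirm that they survived.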